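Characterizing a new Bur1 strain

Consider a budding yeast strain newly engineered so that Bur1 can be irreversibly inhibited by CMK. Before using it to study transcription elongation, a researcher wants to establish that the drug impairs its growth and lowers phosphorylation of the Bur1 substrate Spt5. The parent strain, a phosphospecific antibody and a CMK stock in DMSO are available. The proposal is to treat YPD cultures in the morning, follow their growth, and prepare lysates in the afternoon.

A quick reading of this experiment could condemn a working strain. In liquid, CMK lowers phosphorylation within 15 minutes, but the signal at least partly returns by 60–90 minutes, about one cell cycle. In practice, sensitized Bur1 cultures also go on growing. On agar, the same drug blocks their growth for days. One possibility, still untested, is that cells keep making kinase while free drug dwindles in broth, whereas a plate offers a few cells a large supply. Adaptation is another. The procedure works in either case.

1. Prepare YPD agar containing 10 µM CMK and matching plates with DMSO.

2. Spot threefold dilutions of the strain beside its parent on both. Poor growth confined to the sensitized strain on CMK demonstrates sensitivity.

3. Laboratories do not all obtain the same results, so compare growth in liquid CMK as well, and use whichever format distinguishes the strains.

4. Grow both strains to the density intended for later experiments, add 20 µM CMK, and collect samples at 0, 15, 60 and 90 minutes. Blot for phosphorylated and total Spt5. Some phosphorylation can remain even at 15 minutes.

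5. Interpret the series. If a strain-specific drop reverses, future samples must precede the reversal. If it persists, one dose suffices for that interval. If nothing drops, examine the allele, the drug stock and the antibody. The series detects recovery without identifying its cause.

6. If longer inhibition is required, try adding CMK every 20–30 minutes, treating the parent identically. Experience shows that this strengthens growth arrest, but whether it keeps phosphorylation low has not been established, so confirm that by immunoblot.

For routine use, accept the strain on its plate phenotype and measure Spt5 phosphorylation 15 minutes after a single dose.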